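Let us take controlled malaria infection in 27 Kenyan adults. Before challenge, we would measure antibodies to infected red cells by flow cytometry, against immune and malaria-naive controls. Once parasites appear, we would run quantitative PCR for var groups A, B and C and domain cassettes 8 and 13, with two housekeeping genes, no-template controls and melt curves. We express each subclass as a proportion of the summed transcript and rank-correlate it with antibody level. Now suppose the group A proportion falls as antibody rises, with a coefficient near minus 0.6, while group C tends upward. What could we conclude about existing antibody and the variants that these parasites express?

Interpreting these correlations starts with what goes into the summed transcript. Cassette 13 belongs to group A genes, and cassette 8 typically occurs in B/A hybrid genes, so some transcripts will be counted twice. The proportions are therefore indices rather than exact shares. However, if cassette signal roughly tracks group A, double counting compresses the higher proportions while largely preserving their order, which is all that a rank correlation uses. To create a coefficient of minus 0.6, the duplicated signal would have to be large and rise with antibody independently of group A. That is unlikely, and recalculating with only A, B and C in the denominator checks it directly.

A second concern is that proportions must sum to one, so a fall in group A tends to raise the others. This limits what can be said about group C, whose upward trend is not independent evidence of induction or advantage. It does not undermine the shift in composition. Each parasite expresses essentially one var gene at a time, so relative transcript abundance is a sensible measure of which variants dominate the circulating population.

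The reasonable conclusion is that volunteers with more pre-existing antibody to infected red cells carry parasite populations expressing relatively less group A. With 27 volunteers, a coefficient near minus 0.6 is good evidence of an association, at roughly p = 0.001, although its strength is imprecisely estimated. Because antibody was measured before challenge, the infection cannot have caused the antibody differences. The pattern fits naturally acquired antibody selecting against the commonly recognised group A variants, leaving others, possibly including group C, with a larger share. It supports that explanation without proving that the measured antibodies are responsible or that they make individual parasites switch genes.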